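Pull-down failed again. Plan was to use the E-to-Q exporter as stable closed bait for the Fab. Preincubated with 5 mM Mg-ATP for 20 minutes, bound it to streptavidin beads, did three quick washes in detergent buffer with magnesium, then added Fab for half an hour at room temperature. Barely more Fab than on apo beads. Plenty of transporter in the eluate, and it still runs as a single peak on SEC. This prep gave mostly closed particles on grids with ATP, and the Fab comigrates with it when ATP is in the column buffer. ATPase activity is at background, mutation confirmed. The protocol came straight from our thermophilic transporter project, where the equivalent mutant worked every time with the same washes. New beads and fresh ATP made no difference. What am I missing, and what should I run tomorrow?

Most likely the transporter reopens once you wash away the ATP. E-to-Q slows hydrolysis, but the dimer can still come apart, within seconds or over many minutes depending on the transporter. Your thermophilic protein probably just reopened much more slowly. Your grids and SEC both had ATP present, so molecules that opened could close again.

Tomorrow, run three samples:

- Keep 5 mM Mg-ATP in every step, including bead binding, Fab incubation and all washes.
- Repeat the original protocol for comparison.
- Run Fab with ATP on empty beads to measure background.

Recovery in only the first sample confirms it. Use pH-adjusted ATP and keep the final washes quick and cold. If binding stays weak, the tether may be hiding the epitope, so form the complex in solution with ATP before capture, or isolate it by SEC in ATP, which already works.

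If you need ATP-free washes, try wild type pretreated with Mg-ATP and 1 mM orthovanadate. That trap can fail too, so check Fab binding before and after washout.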